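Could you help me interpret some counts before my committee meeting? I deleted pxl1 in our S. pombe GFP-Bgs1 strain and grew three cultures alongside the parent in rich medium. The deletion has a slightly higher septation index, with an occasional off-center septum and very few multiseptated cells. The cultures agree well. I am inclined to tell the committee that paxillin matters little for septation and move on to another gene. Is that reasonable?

Keep working on Pxl1, because your counts probably understate its contribution. GFP-Bgs1 partly rescues ring sliding and septation in pxl1Δ, and reportedly helps an rng2 mutant too. Your parent has no such defect to rescue, so the gap narrows. Make the deletion with untagged Bgs1, then score both mutants and their parents using Calcofluor White. Take your effect size from the untagged pair, expecting nearly half of those mutant cells to be septated. Rescue may vary between constructs, and this comparison will reveal yours. Meanwhile, tell the committee that Pxl1 contributes, naming the background and the likely underestimate.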